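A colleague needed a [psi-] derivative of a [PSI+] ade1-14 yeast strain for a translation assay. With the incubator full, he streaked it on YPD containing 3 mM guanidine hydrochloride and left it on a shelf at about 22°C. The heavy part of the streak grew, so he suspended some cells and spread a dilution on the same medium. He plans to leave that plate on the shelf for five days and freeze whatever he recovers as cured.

Move the curing to 30°C, borrowing incubator space if necessary. The usual 3 mM is well tolerated there, whereas on a cool shelf it can stall even healthy wild type. Growth in a heavy streak does not show that scattered cells will form colonies. Five days of exposure also guarantees nothing, because prion seeds are diluted out only as cells divide.

Passage through single colonies, then plate without drug beside an untreated control. Look for stable red colonies before freezing anything.

Should the shelf be unavoidable, first spot dilutions of this strain and wild type there on 0, 0.5, 1, 2 and 3 mM, checking the batch with wild type at 30°C. Compare sizes at equal times and allow extra days for slow colonies. Adopt the highest concentration that consistently yields isolated colonies, then measure the cured fraction, since the limited evidence identifies no dependable dose for 22°C. If growth and curing prove incompatible, transient Hsp104 overexpression offers another way to remove [PSI+].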